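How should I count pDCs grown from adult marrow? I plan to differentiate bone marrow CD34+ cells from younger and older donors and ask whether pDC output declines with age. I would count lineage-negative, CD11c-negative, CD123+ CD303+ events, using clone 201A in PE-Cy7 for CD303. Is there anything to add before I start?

Best answer: A quick count could include cells that only look CD303-positive. In cord blood cultures, CD123-intermediate cells stain mostly nonspecifically unless thoroughly blocked. Whether marrow cultures do is an open question, so test yours.

Divide one sample among no blocker, your usual blocker, human IgG, TruStain FcX, and IgG plus TruStain. For the pair, use 2.5 µL each in 50 µL total for 15 minutes at room temperature, then stain without washing. If intermediate cells lose CD303 while CD123-high cells keep it, adopt that block and call the cells that lost it negative.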